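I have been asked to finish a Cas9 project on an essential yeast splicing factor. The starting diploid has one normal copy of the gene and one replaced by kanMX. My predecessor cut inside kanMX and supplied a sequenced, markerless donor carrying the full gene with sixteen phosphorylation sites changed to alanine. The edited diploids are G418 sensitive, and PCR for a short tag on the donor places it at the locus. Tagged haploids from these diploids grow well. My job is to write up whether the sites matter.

The tempting move is to photograph the plates and call the sites dispensable, since the cut chromosome had no coding sequence to contribute. But the uncut homolog had all of it. Repair could have drawn on both donor and homolog, leaving the tag in place with some original codons restored. Neither G418 sensitivity nor my PCR would reveal that. If the full mutant is dead, the healthy spores would be the ones that lost changes or were otherwise rescued.

So I need genomic DNA from tagged haploids descended from several independent edits. I will amplify the entire gene and read all sixteen positions, watching for mixed peaks that suggest an extra wild-type copy. I know of no dependable loss rate, so these reads must settle it. I will also check that tetrads give four live spores with the tag segregating 2:2. If tagged spores die, I will sequence their parent's edited allele.

Any restored site stays untested. If sites keep reverting, I will put the full allele and its own promoter on a centromeric plasmid in the original diploid, recover deletion haploids carrying it, sequence again, and compare them with a matching wild-type plasmid strain.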